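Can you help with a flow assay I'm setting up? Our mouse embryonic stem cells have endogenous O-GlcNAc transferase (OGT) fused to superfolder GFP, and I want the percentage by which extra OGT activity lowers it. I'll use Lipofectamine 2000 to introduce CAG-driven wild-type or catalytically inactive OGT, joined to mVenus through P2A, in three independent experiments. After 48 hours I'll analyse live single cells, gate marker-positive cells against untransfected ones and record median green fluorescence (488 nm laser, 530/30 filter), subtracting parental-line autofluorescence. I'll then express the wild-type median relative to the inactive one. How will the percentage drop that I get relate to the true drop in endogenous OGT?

Transfection stress is shared by your wild-type and inactive samples, so it should largely cancel. The marker's fluorescence is the real problem. mVenus is excited well at 488 nm and emits at about 528 nm, in the middle of your 530/30 filter. Driven by CAG, it will probably far outshine sfGFP expressed from the endogenous Ogt locus, and subtracting parental autofluorescence will not remove it.

Equal Venus in both samples still distorts the ratio. For illustration, if GFP falls from 100 to 50 units and Venus adds 2,000 to each, a true 50% drop reads as about 2.4%. A slight difference in Venus expression between the plasmids could swamp or reverse that. Replace mVenus with a well-separated marker such as mTagBFP2, read from the violet laser, and run single-colour controls.

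As designed, your percentage will mostly compare Venus expression. It will probably greatly understate the true drop, and may show no drop or even an increase.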